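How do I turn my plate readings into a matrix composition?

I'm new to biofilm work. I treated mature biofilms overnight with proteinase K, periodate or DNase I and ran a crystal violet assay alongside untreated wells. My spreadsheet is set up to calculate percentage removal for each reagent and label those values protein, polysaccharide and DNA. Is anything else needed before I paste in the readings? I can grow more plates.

Your spreadsheet could report a negative amount of protein for a film that contains plenty. Absorbance is roughly attached biomass multiplied by dye bound per unit biomass, so it cannot give composition. Protease and periodate can both increase it, possibly by loosening cells without releasing them. Meanwhile, DNase may lower it even in a two-day-old lactic acid bacterial film in salty spent medium. Evidence for that pattern is limited, and many strains do disperse with protease or periodate. Find out about yours as follows.

1. Look for the likely scaffold. Extract matrix with cation exchange resin from biofilm and planktonic cells at matched density. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar signals hint at ordinary surface protein, so consider DNA and allow for flat or higher staining after protease.

2. Run a time course and stain some wells at dosing. If the film is still accumulating, overnight treatment tests development as well as removal.

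3. Replace untreated controls with each reagent's complete buffer, and add cell-free blanks. Watch for SDS, which can bind crystal violet.

4. Take photographs before dissolving the stain. Wider coverage can expose rearrangement.

5. Work out R = (treated absorbance − its blank) / (buffer control absorbance − its blank), testing for both rises and falls.

If R is below one, the target probably helps build or retain biomass. If it is near one, check that the reagent works in your medium. If it is above one, you have shown neither extra growth nor absence of the target. Get attached cell counts or confocal biovolume: equal or less biomass points to changed dye binding, and more points to growth or better survival of washing.

Report your timing too, because dosing at inoculation or briefly treating washed films may give different answers.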